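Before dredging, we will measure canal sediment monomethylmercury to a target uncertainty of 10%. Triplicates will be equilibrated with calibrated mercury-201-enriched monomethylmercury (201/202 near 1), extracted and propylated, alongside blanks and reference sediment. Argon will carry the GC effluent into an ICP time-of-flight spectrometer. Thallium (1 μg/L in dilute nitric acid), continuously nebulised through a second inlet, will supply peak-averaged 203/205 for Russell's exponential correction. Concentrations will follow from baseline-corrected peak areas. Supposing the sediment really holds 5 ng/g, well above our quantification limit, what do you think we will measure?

The straightforward expectation is a result close to 5 ng/g. Once the enriched monomethylmercury has equilibrated with the native compound, losses during extraction and propylation affect both alike, so the 201/202 ratio preserves the concentration even when recovery is incomplete.

What could undo this is the mass bias correction. Thallium is a different element and arrives as a wet aerosol, while mercury arrives as a vapour, so its 203/205 ratio might not describe mercury's bias exactly. Any mismatch would be systematic and would survive averaging the triplicates.

How large would it have to be? Natural mercury has a 201/202 ratio of about 0.44, so with a highly enriched spike and a blend near 1, a ratio error is magnified roughly 1.8 times in the concentration. Using up the 10% allowance would take a ratio error of 5–6%. Yet the entire mass bias in this region is typically of the order of 1% per mass unit, and these isotopes are only one unit apart. Both elements also pass through the same plasma and ion optics at the same time, which is where the bias arises. The residual after correction should be roughly a few tenths of a percent, or a few hundredths of a ng/g.

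The thallium correction is therefore adequate. You should measure about 5 ng/g, probably within a few percent and inside your target range of 4.5–5.5 ng/g.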